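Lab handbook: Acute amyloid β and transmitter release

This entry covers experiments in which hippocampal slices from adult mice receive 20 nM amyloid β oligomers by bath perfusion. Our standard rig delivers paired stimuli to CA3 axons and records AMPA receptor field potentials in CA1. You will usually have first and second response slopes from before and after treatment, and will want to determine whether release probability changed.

Both slopes are reported by AMPA receptors, which oligomers may desensitize before any stimulus arrives. If the first pulse normally causes desensitization that shrinks the second response, this would bias the paired-pulse ratio (PPR) upward and could hide increased release. The explanation is unreplicated, and labs disagree about its premise, so test it in your preparation.

1. Make FM1-43 unloading or pHluorin imaging your main comparison of oligomers with vehicle, because neither depends on postsynaptic receptors. Release can rise at 20 nM but fall at around 400 nM.
2. For supporting recordings, give both groups 100 µM cyclothiazide to block desensitization, matching solvent and exposure time. Keep time-matched slices without it, because it can affect release and inhibition, and you must distinguish its effects from drift.
3. Wait at least 10 minutes for stability. Check for population spikes, since responses can grow.
4. Collect baseline pairs at several intervals. Include 25 and 50 ms, where differences show best.
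5. Add oligomers or vehicle and repeat after 30 minutes. Keep cyclothiazide flowing to maintain the block.
6. Divide the mean second slope by the mean first slope, and compare the change between groups. Lower PPR with a larger first response supports increased release, and the reverse supports a decrease.
7. Test masking in separate slices by adding cyclothiazide after treatment. Calculate ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change cyclothiazide causes, and test this interaction directly. Masking predicts a positive value, with higher PPR and slight response growth in controls, but little PPR change and greater growth after oligomers. If control PPR does not rise, masking is unsupported.
8. If release increases, repeat with CaV2.1 channels blocked. This should prevent the increase if they drive it.
9. Favor imaging when the measures disagree. If you have only an unchanged PPR, report that altered release remains possible.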